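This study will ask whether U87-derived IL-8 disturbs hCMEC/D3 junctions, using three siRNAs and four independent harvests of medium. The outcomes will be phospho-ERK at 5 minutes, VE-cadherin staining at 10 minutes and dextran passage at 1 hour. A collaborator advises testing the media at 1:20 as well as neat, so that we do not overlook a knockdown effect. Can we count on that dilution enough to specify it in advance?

Yes, 1:20 is a working dilution for these cells. At that strength, silencing IL-8 lessens the induced leak, keeps VE-cadherin from redistributing and lowers phospho-ERK in part. Neat medium may obscure these effects, although evidence for that is slight, and our paired wells will check it. For each harvest, we will analyse knockdown against non-silencing medium both neat and at 1:20, relative to serum-free wells, and report both contrasts. Should neither show a gap, we will first try a dilution giving a partial control response. Should only 1:20 show one, we will adopt it for IL-8 add-back.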